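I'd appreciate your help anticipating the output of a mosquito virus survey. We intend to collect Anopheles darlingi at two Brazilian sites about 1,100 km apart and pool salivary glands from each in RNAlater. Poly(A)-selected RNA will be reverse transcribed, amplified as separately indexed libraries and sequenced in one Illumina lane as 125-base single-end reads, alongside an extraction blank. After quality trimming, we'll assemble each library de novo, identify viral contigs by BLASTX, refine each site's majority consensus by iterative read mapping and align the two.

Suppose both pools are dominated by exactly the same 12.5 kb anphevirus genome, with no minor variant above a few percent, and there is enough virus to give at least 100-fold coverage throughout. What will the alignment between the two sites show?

If both pools contain the same genome, I need to ask whether anything in the workflow could push one majority consensus away from the other.

I think first of reverse transcription, PCR and sequencing errors. After trimming, these affect roughly a fraction of a percent of bases, whereas changing a consensus call at 100-fold coverage takes about 50 reads agreeing on the wrong base. An early amplification error could manage that if the library came from only a handful of viral molecules, but nothing here suggests such a bottleneck. Systematic sequencing errors would tend to affect both libraries alike, since they share a sequence and a lane. True variants at a few percent are also far too rare to change a call.

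Next I wonder about uneven recovery and assembly. Anpheviruses are negative-strand RNA viruses, so poly(A) selection favours their messenger RNAs and can leave intergenic regions and genome ends thinly covered. That could fragment an assembly, but you have stipulated at least 100-fold coverage throughout. With 125-base reads and iterative remapping, early assembly mistakes in a compact genome should be corrected. At most, I would expect slightly different contig endpoints or opposite orientations, neither of which represents divergence.

Index misassignment within the shared lane could make a virus from one site appear at both. It usually moves roughly a percent of reads or less, though, and exchanging reads between identical genomes cannot create differences. In the real survey, it would become a concern if one library had only a tiny fraction of the other's viral reads.

I therefore expect the two consensus sequences to be 100% identical across their shared length of about 12.5 kb, with no substitutions or internal indels, and perhaps slightly ragged ends. The alignment will show the same virus at both sites, with no sign of geographic strains despite the 1,100 km separation.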